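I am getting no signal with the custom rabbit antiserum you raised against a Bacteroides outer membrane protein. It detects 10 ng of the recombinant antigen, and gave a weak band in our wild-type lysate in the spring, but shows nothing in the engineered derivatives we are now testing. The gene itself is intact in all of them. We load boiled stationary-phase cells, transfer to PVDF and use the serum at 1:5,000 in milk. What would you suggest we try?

The likeliest explanation is that your derivatives express too little protein to detect, since the wild-type band was already weak. Many Bacteroides surface proteins have invertible promoters, so picking single colonies during engineering can give you strains with an intact gene that is switched off.

First, run fresh wild type, the derivatives and 1, 10 and 50 ng of antigen on one blot, adding the spring lysate if you have it.

- If only the derivatives are negative, check the upstream region by orientation PCR or sequencing, and measure the transcript. If the promoter is off, screen for an on colony or rebuild from one. If you deleted the recombinase that flips it, the switch is frozen, so restore that gene on a replicating plasmid, cure the plasmid and then screen. Also check whether your edit affects the operon or its regulator.
- If fresh wild type is negative too, compare mid-log and stationary cells in the spring medium. SusC and SusD family proteins often need their inducing glycan, with glucose omitted.
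- If the antigen standard has faded, try a fresh serum aliquot and fresh secondary antibody, and check transfer with Ponceau S.

For more sensitivity, use the serum at 1:1,000 overnight at 4°C and load 10 to 20 µg of membrane fraction. Compare boiling with 70°C for ten minutes in case the protein aggregates. If transcript is present but the blot stays blank, targeted mass spectrometry can establish whether the protein is there.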